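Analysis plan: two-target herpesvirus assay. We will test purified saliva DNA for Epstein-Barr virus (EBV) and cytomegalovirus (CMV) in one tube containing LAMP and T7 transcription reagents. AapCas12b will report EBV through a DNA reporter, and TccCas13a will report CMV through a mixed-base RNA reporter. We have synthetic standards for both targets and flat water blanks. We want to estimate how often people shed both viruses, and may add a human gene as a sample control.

Counting every two-color tube as dual shedding could assign CMV to people who shed only EBV. Activated AapCas12b can cut mixed-base RNA reporters, although it spares poly(U). Water blanks miss this because Cas12b stays inactive. Laboratories differ on whether this interferes, so we will check first.

1. We will run the intended mixture with EBV standard alone and watch the RNA channel. We will also test each activated enzyme against each reporter at working temperature, beside no-target reactions. Cas12b tests will use about 100 nM enzyme and guide, abundant target and 1 µM reporter in amplification buffer. If no crosstalk appears, TccCas13a keeps CMV.

2. Otherwise, we will pair AapCas12b and poly(T) DNA with HheCas13a and poly(U) RNA. HheCas13a can fail in one pot, so we will screen CMV primers and guides and verify a usable signal before committing.

3. Any human control will use TccCas13a with the mixed-base reporter. If Cas12b lights this channel, it will serve only as the control, and EBV itself must count as evidence of a valid sample. A completely dark tube is invalid. If TccCas13a leaks into the poly(U) channel, we will lower that reporter's concentration.

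4. We will start at 56 °C for one hour, with 80 nM of each enzyme–guide complex, 4 µM DNA reporter and, where used, 1 µM poly(U) and 2 µM mixed-base reporter.

5. We will run no target, each target alone and every combination, subtract the no-target background, and divide by each channel's highest corrected signal.

**Acceptance requires that abundant EBV alone leave the CMV channel at baseline.** A stray signal that needs activated Cas12b and persists without Cas13a means changing the reporter.

Evidence for three channels is thin. We will rescreen after changing temperature, buffer or Cas12 enzyme, and separately validate crude saliva and trace CMV amid abundant EBV.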